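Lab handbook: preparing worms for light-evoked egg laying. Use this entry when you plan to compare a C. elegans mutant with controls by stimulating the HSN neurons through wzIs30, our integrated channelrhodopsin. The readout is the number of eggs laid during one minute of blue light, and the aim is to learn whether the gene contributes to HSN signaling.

1. Plan on heterozygotes. Their HSNs look normal, whereas some homozygotes develop abnormal ones (seen at the bench, not tallied). Homozygous controls cancel this only if the mutant is equally affected.
2. Build homozygous transgenic and nontransgenic strains per genotype. Make both homozygous for lite-1 and all other mutations, so progeny are too.
3. Mate transgenic males to nontransgenic hermaphrodites at 20°C, so fluorescence identifies cross progeny.
4. Cross anew each time, because selfing regenerates homozygotes.
5. Assay the fluorescent daughters, since one copy reliably drives laying in controls.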